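In single-nucleus RNA-seq of anaplastic thyroid carcinoma, most of a sample's nuclei can fall in a high-mitochondrial cluster despite good RNA integrity and acceptable gene counts. This cluster contains both microenvironment and epithelial-derived nuclei. The latter are probably malignant and can be scarce outside it. Because nuclei lack mitochondria, profiles above about 5% mitochondrial counts are usually discarded. Here, that rule could remove most of the sample, including much of the cancer.

The signal also appears in tissue sections, without nuclear isolation. Cell death within the tumor is a possible cause, since apoptosis can accompany it, but living, mitochondria-rich tissue remains an alternative. A strict cutoff risks losing real nuclei either way, so filter permissively in this cancer. A 50% ceiling retains the cluster, although it has not been compared with stricter cutoffs.

1. Use tissue with an RNA integrity number of at least 7, correct ambient RNA and remove doublets.
2. Keep your count and gene thresholds, but raise the mitochondrial cutoff to 50% of UMIs.
3. Regress out mitochondrial content with SCTransform, then cluster. The high-mitochondrial cluster can persist after regression.
4. Subcluster it and assign lineages using several markers, because ambient thyroglobulin RNA can mimic thyroid identity and anaplastic cells can resemble fibroblasts. Label the nuclei high-mitochondrial rather than dying. Discard only debris with few genes, few intronic reads and no clear lineage.

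If you have already filtered strictly, or study another tumor with high mitochondrial counts, run both 5% and 50% cutoffs. Compare the extra nuclei with the rest for gene counts, intronic reads, lineage and inferred copy number. If strict filtering removes many good nuclei or shifts the malignant fraction, relax it and report both results. Otherwise keep it, but check tumor content against histology, since both cutoffs miss nuclei above 50% or lost during isolation. This detects loss without identifying the signal's cause.

The pattern is known from frozen anaplastic thyroid tissue, where it dominates only some tumors. BRAF-mutant papillary thyroid cancers show little of it, while necrotic tumors from other organs need checking. Strict filtering is right when it removes only debris or a small tail resembling the retained nuclei. It also suits a clean repeat preparation from adjacent sections that recovers the same populations. Otherwise, in anaplastic thyroid carcinoma, keep the 50% ceiling and identify the nuclei before discarding any.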